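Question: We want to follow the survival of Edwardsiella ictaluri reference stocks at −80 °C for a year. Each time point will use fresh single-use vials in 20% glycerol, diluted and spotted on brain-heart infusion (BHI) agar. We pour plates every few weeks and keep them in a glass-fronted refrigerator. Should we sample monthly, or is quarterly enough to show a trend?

Best answer: Most people would warn you about repeated thawing, which your single-use vials rule out.

Consider, though, that each date gets measured on plates with a different history. A time course needs a constant detection efficiency. When a medium can accumulate an inhibitor during preparation or storage, sparse cells, with no neighbours to help dispose of it, end up reporting on the state of the medium.

Your plates will be autoclaved and then lit for varying periods, and both can generate peroxide. That is probably why E. ictaluri can produce patches in place of countable colonies on plain BHI agar. Counts would err low, perhaps by different amounts on different dates. A poor batch late in the year would look like death in the freezer, and a poor one at the start would spoil a baseline you can't repeat.

Catalase in the agar restores isolated colonies, so use it from time zero onward. Let the autoclaved agar cool to 45–50 °C, mix in freshly dissolved, filter-sterilized bovine liver catalase to 100 U/mL, and refrigerate the plates in an opaque box. If patches ever give way abruptly to blank spots, check that the enzyme still bubbles in hydrogen peroxide and pour again. Should you need selective plates, supplement those too and compare them with nonselective catalase agar. Quarterly sampling is then a reasonable start, with three vials per date, always on catalase plates.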